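# Conditioning nanobody control electrodes against protein-induced shifts

## Controls can shift despite BSA

On gold carrying an anti-GFP nanobody attached through SpyTag/SpyCatcher, nontarget proteins raise the open-circuit potential, even though the proteins themselves appear to rinse off. The rise occurs despite bovine serum albumin (BSA) in the coupling buffer. Overnight conditioning in lysozyme suppresses it, and conditioned sensing electrodes still respond to their targets.

Protein-free blanks cannot test for this error. On matching sensing electrodes, binding of viral proteins lowers the potential, so subtracting a control rise that they do not share mimics or inflates binding. Their signals can be only about 10 mV at 100 nM target, so a few millivolts matter.

Lysozyme may block passing protein contacts, but this has not been shown. The soak might instead let a fresh layer settle, in which case PBS alone could suffice.

## Lysozyme soak and readout

After coupling, rinse with coupling buffer and 1× PBS. Store control and sensing electrodes **overnight at 4 °C in 10 nM lysozyme in 1× PBS**.

One workable routine for potential or transistor readout follows:

1. Wash with 1× PBS and incubate in a 1× PBS blank for 15 minutes.
2. Wash and read the baseline in 0.001× PBS.
3. Incubate samples at physiological ionic strength for 15 minutes at room temperature, mixing every 5 minutes. Wash and read in 0.001× PBS.
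4. Inspect each electrode's response before subtracting. Test nontarget proteins on sensing electrodes too. Expect little response after conditioning, whereas an unconditioned sensing electrode's potential can fall a few millivolts.
5. Set the detection threshold three standard deviations beyond the mean control response.

## Other surfaces and clinical samples

The benefit is known for this anti-GFP surface with viral proteins in buffer. It is not established for other receptors, other surface chemistries or clinical samples. Conditioned controls are mostly quiet in clinical samples but occasionally respond, so keep watching them.

## Choosing a soak

Compare fresh, overnight-PBS and overnight-lysozyme controls from one batch, reading after repeated blanks, then after protein exposure and rinsing. If fresh controls stay within blank variation, skip conditioning. If both soaks remove the shift, use PBS. If only lysozyme does, use lysozyme. If neither does, or blanks drift, examine layer stability and screen other blockers.

If you cannot run this comparison, use the lysozyme soak.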